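Under the electron microscope, a plant geminivirus particle shows two shells fused along a straight seam. Separate shells, probably tethered by DNA, make much the same outline. Counting every pair therefore overstates correct assembly, and one must inspect the seam. In general, a shape with several possible origins cannot identify any one of them.

**Exercise**

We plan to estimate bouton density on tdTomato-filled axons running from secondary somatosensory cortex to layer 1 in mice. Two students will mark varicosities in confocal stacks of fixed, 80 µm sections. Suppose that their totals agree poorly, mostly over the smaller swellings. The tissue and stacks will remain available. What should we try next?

**Solution**

Both students are judging contour alone. Wherever different objects share a contour, observers can learn to agree perfectly and still count the wrong things. Here a swelling corresponds to a pair of shells, and a synaptic specialization to the seam. Hollow thickenings and lodged mitochondria will inflate the count however well the students are trained.

Unlike the seam, the deciding feature is invisible in the existing images. A size cutoff cannot replace it, since even large swellings may lack synapses. Axons also carry synapses between swellings, which pushes the estimate downward.

Varicosity counts can thus err both ways, and results differ enough between labs that you should check your own material. Acquire volume electron microscopy of the imaged tissue, at least 40–50 µm on each side, align it using blood vessels, and match the axons. Score the marked swellings to find p, the synaptic fraction. Search the shafts too, to find s, the fraction of presynaptic sites detected optically. For N varicosities along length L, report pN/(sL) with its uncertainty. Failing that, report N/L as varicosity density, with a range based on stated values of p and s.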